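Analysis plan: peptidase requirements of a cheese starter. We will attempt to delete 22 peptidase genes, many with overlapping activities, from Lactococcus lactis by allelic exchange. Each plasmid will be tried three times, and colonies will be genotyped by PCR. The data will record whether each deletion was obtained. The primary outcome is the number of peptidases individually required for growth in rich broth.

Counting every unobtained deletion as essential would inflate this outcome, because faulty plasmids and poorly recombining loci fail reproducibly. Where enzymes overlap, such faults may explain most failures. We will therefore classify these genes as undetermined and compare their number with 22 × f, where f is our failure rate on known dispensable controls. A gene will enter the essential count only if verified conditional inactivation stops proliferation while mock-treated cultures grow. A confirmed, growing knockout will establish dispensability in broth. Unresolved genes will be reported separately.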